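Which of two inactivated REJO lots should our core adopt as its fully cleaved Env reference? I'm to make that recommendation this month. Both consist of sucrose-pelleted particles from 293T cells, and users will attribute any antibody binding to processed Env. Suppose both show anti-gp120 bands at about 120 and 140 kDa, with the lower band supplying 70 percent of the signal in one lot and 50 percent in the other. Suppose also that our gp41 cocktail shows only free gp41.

The recommendation hangs on what is in the 140 kDa band. It would be easy to pass both lots because the cocktail finds no gp41 there. But that is how this cocktail behaves with 293T-derived REJO: it stains free gp41 strongly and skips the doublet, even though 2F5, against the membrane-proximal part of gp41, weakly stains the heavier band. That band probably contains gp160, which our users would then be mistaking for processed Env.

So the work I can't skip is a parallel blot of both lots with 2F5 at 2 µg/ml. I expect a faint line at 140 kDa and none at 120.

To make it interpretable, I'll include Env-free particles and known gp160, with a load matched to each lot's heavier band on an anti-gp120 blot. I'll put the same lanes under the seven cocktail antibodies at 1 µg/ml apiece. If 2F5 stains each heavier band much as it stains its standard, and leaves the Env-free lane clean, that points to precursor. If the cocktail picks up the matched standards, its blank on the lots becomes evidence the other way. If it misses them, all it has shown is that each lot has some cleaved Env.

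Could I at least list the lots as 70 and 50 percent cleaved? No, because that assumes the heavier band is entirely precursor. It might be mostly a gp120 glycoform with a small amount of gp160 at the same position, and then even the ranking could be wrong.

I'll withhold the "fully cleaved" designation while these blots are pending. Any lot with specific 2F5 staining at 140 kDa will be listed as containing cleaved Env and probably some precursor. If both stain, I'll recommend neither as the fully cleaved reference.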